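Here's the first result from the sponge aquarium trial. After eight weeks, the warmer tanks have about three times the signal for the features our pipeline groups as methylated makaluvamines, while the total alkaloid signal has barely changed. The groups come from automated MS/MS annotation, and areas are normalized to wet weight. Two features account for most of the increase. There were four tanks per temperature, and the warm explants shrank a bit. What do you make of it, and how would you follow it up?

It could be a real shift in composition, but for now it rests on two tentatively identified features. Shrinkage alone should raise all the alkaloids per gram together.

First check whether the pipeline assigns methylation from methyl radical or methane loss. Even methyl-free makaluvamine I can lose both near 40 eV, apparently by core rearrangement. Look instead for an extra 14.016 Da in both the precursor and core fragments. That only suggests N-methylation, so confirm against standards, such as makaluvamines I and A, or by isolation and NMR.

Inspect those two in the raw data. Check formulas, integration and coelution to exclude adducts, in-source fragments or one compound counted twice.

Then rerun the extracts in random order with pooled QCs and a dilution series, since saturated major peaks could flatten the total. Compare amounts per dry weight and per explant, using tanks as replicates (four per temperature).

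If it holds, run a time course with a reduced-food control to separate warming from tissue loss.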